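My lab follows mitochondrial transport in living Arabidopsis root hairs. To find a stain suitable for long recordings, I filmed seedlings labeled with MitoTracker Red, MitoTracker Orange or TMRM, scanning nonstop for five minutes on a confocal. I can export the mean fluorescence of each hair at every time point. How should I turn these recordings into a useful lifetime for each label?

Go back to the images before exporting. In animal cells, light-stressed mitochondria can shed dye that then lights up the endoplasmic reticulum (ER). If that happens here, a hair could hold steady or brighten while the objects you track fade, making the wrong label look best. The extent in roots is uncertain, so check line profiles in seedlings expressing an ER marker.

With streaming this fast, every time point needs its own mitochondrial mask. Generate these from a gently blurred duplicate, recomputing the same automatic threshold each time. Discard the remainder of a movie once masks capture ER or lose faint organelles.

Calculate retention from unblurred pixels as (mask mean − background)/(initial mask mean − initial background), and overlay the corresponding whole-hair trace. Define useful lifetime as the time at which mitochondrial retention reaches 0.8, and give the five-minute value too.

Separately, follow the background-corrected ratio of surrounding cytoplasm to mitochondria, avoiding the vacuole, and record organelle widening where resolvable. Compare hairs with similar illumination and initial brightness, and make sure small threshold adjustments leave the winner unchanged.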